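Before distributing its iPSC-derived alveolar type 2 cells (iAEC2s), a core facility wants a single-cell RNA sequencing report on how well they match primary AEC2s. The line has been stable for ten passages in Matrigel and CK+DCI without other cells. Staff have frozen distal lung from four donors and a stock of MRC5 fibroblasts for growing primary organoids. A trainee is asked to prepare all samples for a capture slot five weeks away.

The fibroblasts that sustain primary AEC2s in CK+DCI pull iAEC2s away from their type 2 identity.

1. Which cultures should receive MRC5?

Only the primary cultures should. Within a week of exposure, iAEC2s express less SFTPC and a fraction become KRT17-positive, KRT5-negative transitional cells. Giving everything feeders would make the facility's line seem a poorer match than it is.

2. When should each sample be prepared?

About 21 days ahead, seed 5,000 primary AEC2s with 50,000 fibroblasts per insert in 100 µL of 1:1 Matrigel and medium. About seven days ahead, plate iAEC2s alone at 400 cells/µL, since they reach confluence roughly three times sooner. Feed every other day. On capture day, also isolate uncultured donor AEC2s, because culture lowers maturation. Sort live cells, selecting EPCAM-positive cells from cocultures.

3. What cautions apply?

Feeders and duration differ, so origin cannot be assumed to explain every gap. The timings are working values, and the evidence covers one iPSC line, fibroblast line and medium. Check growth rates locally, and measure SFTPC and KRT17 in a one-week coculture pilot.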